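A tool that reaches only part of a population can make the whole population seem unimportant.

In mouse hearts shortly after infarction, a fluorescent reporter misses most activated fibroblasts, probably by lagging behind their activation protein. These cells land in the supposedly inactive fraction and blur the comparison.

In cultures given three or more plasmids, many cells express only some, for unknown reasons. Counting everything with one marker as fully equipped understates the output of a complete cell. Both errors come from assuming coverage.

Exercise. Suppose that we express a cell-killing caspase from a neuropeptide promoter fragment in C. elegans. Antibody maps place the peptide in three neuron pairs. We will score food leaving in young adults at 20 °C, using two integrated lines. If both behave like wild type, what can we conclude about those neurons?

Solution. The promoter is being trusted as the reporter and plasmid marker were. Any neurons it misses survive and may sustain the behavior, so we cannot yet call them dispensable. Harvesting later helps in the heart, but waiting won't help if a promoter never works in a cell.

Flies show how large the gap can be. The peptide sNPF occurs in four small ventrolateral and two dorsolateral clock neurons per hemisphere. Yet limited counts for one sNPF-GAL4 line give about zero in females and under 0.5 of each in males, even with antibody-stained 40xUAS-mCD8::GFP. For the worm this is only a suspicion. Identify all three pairs with an independent marker and count survivors at the assay age. If they remain, change promoters before interpreting the behavior.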